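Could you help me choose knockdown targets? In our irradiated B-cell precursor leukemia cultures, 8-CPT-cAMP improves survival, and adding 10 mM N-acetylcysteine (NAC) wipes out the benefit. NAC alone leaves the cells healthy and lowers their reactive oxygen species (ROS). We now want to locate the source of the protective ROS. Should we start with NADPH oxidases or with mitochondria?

Hold off on both, because you have not yet shown that ROS are protective. Although each is tolerated separately, NAC plus 8-CPT-cAMP kills these cells outright, apparently independently of scavenging. That could explain your whole result.

First compare vehicle, each compound and the mixture in unirradiated cultures at 24 hours. Excess death in the mixture disqualifies the NAC data, even after background subtraction. Then repeat the radiation experiment with 100 μM ascorbate, checking its mixture the same way. Order knockdowns only if ROS and protection both decline and another compatible scavenger agrees.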